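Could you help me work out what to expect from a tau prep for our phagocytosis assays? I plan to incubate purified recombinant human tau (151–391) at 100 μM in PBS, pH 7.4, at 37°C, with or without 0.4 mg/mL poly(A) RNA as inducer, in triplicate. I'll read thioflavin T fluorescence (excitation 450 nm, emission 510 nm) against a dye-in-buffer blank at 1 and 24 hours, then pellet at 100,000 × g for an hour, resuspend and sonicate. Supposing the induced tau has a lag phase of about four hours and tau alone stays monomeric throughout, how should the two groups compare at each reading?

Thioflavin T becomes fluorescent when binding restricts rotation within the molecule. Amyloid does this, but so do nucleic acids, including purine-rich RNA such as poly(A). Your 0.4 mg/mL is roughly 1.2 mM in nucleotides, a substantial supply of binding sites. It is present in only one group, and a dye-in-buffer blank won't subtract its signal.

At 1 hour, I would therefore expect the induced samples to read clearly above tau alone, even though they are still in the lag phase. Monomeric tau should sit near the blank. That early gap would mainly reflect dye bound to RNA or tau–RNA complexes, and should not be read as rapid fibril formation.

At 24 hours, tau alone should remain near baseline, while the induced samples should be high and probably above their 1-hour value as fibrils accumulate. The gap between groups will then contain both RNA and fibril signal, in proportions these readings can't establish.

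Add poly(A)-only wells at the same concentration at both times, and read the complete mixture immediately after mixing. Because tau can compete with the dye for RNA, subtracting the RNA-only value is approximate, and a delayed rise over a fuller time course is better evidence of assembly. Before using the prep for phagocytosis, run supernatant and pellet on SDS-PAGE to measure yield, and confirm fibrils by electron microscopy, since non-fibrillar tau–RNA complexes can also sediment.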